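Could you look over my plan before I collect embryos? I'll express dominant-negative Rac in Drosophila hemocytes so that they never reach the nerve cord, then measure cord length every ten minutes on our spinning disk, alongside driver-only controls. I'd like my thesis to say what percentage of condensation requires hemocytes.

Add embryos with no hemocytes before you calculate that percentage. Your construct strands the cells in the head, where they can go on secreting and signaling. This can herniate the gut and impair condensation more than losing the cells does, inflating your figure.

Bring srp^AS into your marker background and confirm that both head and cord lack hemocytes. Film about ten age-matched embryos each of the control, Rac and mutant genotypes, scoring cell position, shortening and damage. If the Rac embryos fare worse, take your estimate from the mutants.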